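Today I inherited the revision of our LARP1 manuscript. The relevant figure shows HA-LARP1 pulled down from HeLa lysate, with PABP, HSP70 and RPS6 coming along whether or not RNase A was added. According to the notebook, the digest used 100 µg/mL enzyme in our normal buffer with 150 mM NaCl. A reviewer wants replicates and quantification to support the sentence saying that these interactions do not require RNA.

I could simply repeat the figure, but I might be reproducing a failed digestion. Some mRNPs keep their RNA intact at ordinary salt even with this much enzyme, probably because they are too compact to enter. Before defending that sentence, I need digests at 450 and 600 mM NaCl too. Saltier washes would come too late, since the RNA has to be exposed while the enzyme is there.

I'll start with pre-cleared lysate in 20 mM Tris pH 7.4, 150 mM NaCl and 1% Triton X-100, plus protease inhibitors. Six tubes get 900 µL apiece. For final volumes of 1 mL, the 150 mM pair needs 3 µL of 5 M NaCl per tube, the 450 mM pair needs 63 µL, and the 600 mM pair needs 93 µL. Within each pair, one gets RNase A to 100 µg/mL and one gets buffer as a mock.

I'll incubate them together, initially for 30 minutes at 25 °C. That timing isn't validated, so I'll check leftover RNA at every salt and tune it. Then come the HA pull-down, uniform washes and blots for all four proteins. The reviewer's number will be partner/HA in the digest over partner/HA in its own mock, from about four independent preparations.

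The most informative pair will be the highest-salt one whose mock still has the band. If RNase removes a partner there but not at 150 mM, it was hanging on protected RNA and our sentence must change. If the mock loses it too, I've learned nothing about RNA and need a concentration in between. If it persists everywhere, I can argue for a protein-mediated association, particularly if another partner drops out of the same tube, but I still can't claim direct binding. Stubborn PABP also needs RNase I, as poly(A) is a poor substrate for RNase A.

It isn't established how widespread this protection is, so the series will have to settle it for LARP1.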